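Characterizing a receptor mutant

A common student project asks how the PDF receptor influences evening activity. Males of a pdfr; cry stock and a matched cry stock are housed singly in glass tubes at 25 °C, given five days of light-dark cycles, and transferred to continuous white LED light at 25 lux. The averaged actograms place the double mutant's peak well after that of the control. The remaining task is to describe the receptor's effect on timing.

It is tempting to conclude that receptor loss delays activity. However, visual input persists without CRY, and in the absence of PDF signaling it is unsafe to assume that phase is independent of illumination. A lag of several hours can disappear under brighter lamps, and in flies missing the peptide it can become a lead. The cry stock stays nearly fixed, giving false reassurance.

The proper design crosses genotype with intensity. Assign about 30 flies per stock to each of 30, 300 and 1,000 lux, metered at the tubes, with other conditions equal. Estimate individual peaks by cosine fitting on the second day, because double-mutant rhythms damp within about five cycles. At each level, subtract the control circular mean from the mutant one and wrap the result between −12 and +12 hours. Resample flies to test for a change across levels, and repeat the series.

Report period and rhythmicity alongside phase. A general delay requires a positive difference throughout. Until then, the supported statement is that activity peaked later at 25 lux and might not do so in brighter light.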